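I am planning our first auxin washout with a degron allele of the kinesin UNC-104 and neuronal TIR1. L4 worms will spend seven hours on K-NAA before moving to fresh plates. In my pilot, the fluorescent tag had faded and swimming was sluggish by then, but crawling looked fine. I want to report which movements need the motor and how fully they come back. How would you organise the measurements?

The standard design scores everything after removal as recovery, which wrongly assumes that the worst must be over. Degradation can take just a few hours, whereas replacement may take days, and each behaviour fails on its own schedule. Crawling might first slow on the fresh plates, even while swimming picks up.

Your most important experiment is therefore an onset series. Try continuous exposures of 1, 3, 7, 10, 14 and 24 hours, timed to finish at the same age. Your larvae will mature during washout, so map adults too, as their behaviours may fail in a different order.

Then give the seven-hour pulse. Image the tag and score both movements immediately, at 24 hours and at 48 hours, always beside untreated worms of matching age. Wherever the motor stays low for longer than a movement's onset delay, watch for deterioration.

Describe each movement as unaffected, recovering, persistently impaired or delayed in onset. Lingering impairment may simply mean that more motor is needed. The evidence for this pattern comes from a different kinesin, so rely on your own curves.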